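When you decode a self-timed choice from brain activity, you usually align trials to the action and read the first above-chance time as the onset of predictive information. Yet aligned accuracy rises even in a signal that cannot forecast the choice.

Consider a random walk on a line that triggers “left” or “right” only if it is at the corresponding end when an independent gate opens. If openings are rare enough for the walk to forget its position between them, the next choice is unpredictable. Aligned accuracy nevertheless exceeds chance several steps before the action and climbs toward it.

The reason is that alignment conditions on a future event, making states that are necessary for the action look sufficient. The classes are forced apart at the action, and their separation extends backward according to the relaxation time, which is how long the process takes to forget its state. A longer line gives a longer rise. When the walk can jump anywhere with equal probability, accuracy stays at chance before the action.

This holds for stationary, drift-free walks with two symmetric outcomes. How much it contributes to brain recordings isn't established, since real rises could also reflect accumulation or a slow bias that does forecast the choice.

To assess prediction, sample the signal without reference to the action and compute its mutual information with the choice. Calculated exactly for the walk, this gives the correct answer of zero throughout, whereas aligned information peaks at the action and decays backward. How well it detects true prediction in recordings isn't established. It needs long recordings, which probably favors EEG or single-cell data over fMRI.

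Whatever produces your rise, you can check it in existing continuous recordings. Take windows at regular times, using only past samples, and decode the next choice on held-out blocks. Do not select or group windows by time to action, which restores alignment. Compare performance with a no-signal baseline and with the aligned curve.

After that check, the first control to try is a simulated null with fitted dynamics and an independent gate, aligned like your data. Label permutation cannot supply this, because it also destroys the separation that alignment creates. A fitted null could reproduce a truly predictive rise too, so a match does not exclude prediction. Before interpreting earlier decoding in one region or condition, also compare relaxation times, estimated from transitions between clustered activity states sampled faster than they relax.

Alignment remains appropriate for studying responses after an event, or for describing what distinguishes completed actions. If forward decoding beats the baseline, claim prediction. If only aligned decoding works, report classification and do not treat its onset as a decision time.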